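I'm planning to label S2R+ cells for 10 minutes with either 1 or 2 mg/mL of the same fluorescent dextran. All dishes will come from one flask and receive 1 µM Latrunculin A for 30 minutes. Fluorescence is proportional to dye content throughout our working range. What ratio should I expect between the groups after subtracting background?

Saturation would be most people's concern, but your readout is proportional. The plan does resemble assays in which intake is judged from a pool that also drains, where unequal drainage distorts comparisons. In yeast, for example, recapture by prion aggregates can hide extra release of soluble protein.

S2R+ cells lose about 40% of loaded dextran in 5 minutes, and Latrunculin A inhibits both loss and entry. Comparing drug with vehicle therefore calls for a 1-minute pulse and a separate efflux measurement.

Your groups, however, share the same treatment, so they move fluid in and out alike. Doubling the tracer simply doubles the dye in that fluid. Keep your 10-minute labelling and expect a ratio near two.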